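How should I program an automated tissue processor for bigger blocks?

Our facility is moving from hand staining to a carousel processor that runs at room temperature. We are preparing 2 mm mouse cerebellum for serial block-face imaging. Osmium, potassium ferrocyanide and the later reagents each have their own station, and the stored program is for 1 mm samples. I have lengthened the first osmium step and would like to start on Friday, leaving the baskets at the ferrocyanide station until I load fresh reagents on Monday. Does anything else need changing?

Don't use that station as a weekend hold. Ferrocyanide can draw osmium out from the surface inward, and days at room temperature risk disintegration. The stored time may be wrong too, since 90 minutes can leave 2 mm blocks unevenly stained.

The easiest answer is to program a complete protocol validated for your size. For 2 mm brain, 17–22 hours at room temperature can work well when more osmium follows. Multi-day baths belong to a whole-brain protocol run at 4 °C with long rinses, so you can't borrow that timing alone. Labs also disagree about safe exposure, with some seeing damage past about 12 hours, and the onset is poorly documented.

If nothing matches your setup, test this station separately instead of applying osmium's square law. Verify that osmium reaches the middle, then run spare blocks through buffered 2.5% ferrocyanide for 1.5, 6, 12, 18 and 24 hours, leaving the other stations unchanged. Compare periphery and centre by electron microscopy. Reject times giving washed-out borders, crumbling or faint interiors, and save the shortest remaining one.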